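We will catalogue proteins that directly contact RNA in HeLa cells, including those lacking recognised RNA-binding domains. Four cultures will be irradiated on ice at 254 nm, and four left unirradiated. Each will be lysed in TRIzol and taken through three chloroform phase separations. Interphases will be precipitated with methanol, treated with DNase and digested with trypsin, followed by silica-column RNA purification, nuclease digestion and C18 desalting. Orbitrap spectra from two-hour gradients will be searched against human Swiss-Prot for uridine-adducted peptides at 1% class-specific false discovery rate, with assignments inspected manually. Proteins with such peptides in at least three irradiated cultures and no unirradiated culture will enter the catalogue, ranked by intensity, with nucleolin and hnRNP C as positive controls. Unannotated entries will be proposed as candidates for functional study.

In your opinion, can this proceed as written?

Let's start with what a protein must do to enter this catalogue. It has to yield a peptide that travels with RNA through a silica column and still carries uridine after nuclease digestion. Glycoproteins and other passengers can survive repeated phase separations, but trypsin dismantles their complexes, the column removes most free peptides, and any stragglers lack the adduct. A protein that merely binds an RNA-binding partner should therefore not qualify.

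Next we should ask whether the unirradiated cultures are a fair comparison. Without crosslinking, far less RNA reaches the interphase, so these samples will be sparser, and a contaminant could be absent simply because less material came through. That would matter if we were calling hits from ordinary peptide enrichment. Here each hit needs its own adduct spectrum. A different modification could mimic that mass, but manual inspection and recurrence in three cultures limit the risk, while the class-specific error rate stops plentiful unmodified peptides from concealing poor adduct assignments.

Could irradiation attach something other than RNA? DNA crosslinks too, but we have a DNase step, and its nucleotides differ in mass from uridine. Enzymes holding UTP or UDP-sugars are a more interesting worry, since they would look like novel binders. However, a peptide bearing one nucleotide should be poorly retained on silica, and that purification comes before the RNA is digested.

Finally, intensity reflects abundance, crosslinking efficiency and ionisation, so we cannot read the ranking as affinity. Likewise, nucleolin and hnRNP C are abundant and crosslink readily, so finding them says little about scarce proteins or contacts with other bases. Neither limit undermines the aim, because the plan claims neither binding strength nor completeness, and treats unannotated entries only as candidates.

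I am fairly confident that the risk of a misleading catalogue is low, since the evidence for each entry is a covalent trace of the contact we want to detect. We can go ahead as written.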